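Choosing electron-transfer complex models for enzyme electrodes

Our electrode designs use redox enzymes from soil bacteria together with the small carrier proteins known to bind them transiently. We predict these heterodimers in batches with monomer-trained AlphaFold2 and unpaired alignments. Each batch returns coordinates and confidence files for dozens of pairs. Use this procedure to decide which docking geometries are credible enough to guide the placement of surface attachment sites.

1. Run Rosetta FastRelax on every model, because leftover clashes would overwhelm the energies. Apply starting-coordinate constraints to backbone and side chains without ramping. Allow input side chains, -ex1, -ex2, hydrogen optimisation and His/Asn/Gln flips.
2. Order the batch by InterfaceAnalyzer's REF15 cross-interface energy, lowest first. This step matters most. Energy distinguishes near-native from wrong poses better than AlphaFold's confidence, probably because wrong poses tend to have sparse contacts despite well-folded chains.
3. Shortlist models at or below approximately −16 Rosetta units, since these are likely to be correctly docked.
4. Record mean pLDDT within 4 Å of the partner, entering zero for no contact. Give priority to shortlisted models above about 84. Keep the others too, because moderately accurate poses can have unremarkable confidence.
5. Calibrate on solved carrier complexes, because the approach has not worked equally well in all labs and energy varies with interface size. Maximise sensitivity plus specificity and bootstrap by complex. Confirm that energy beats confidence and, among models with contacts, plain interface area.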